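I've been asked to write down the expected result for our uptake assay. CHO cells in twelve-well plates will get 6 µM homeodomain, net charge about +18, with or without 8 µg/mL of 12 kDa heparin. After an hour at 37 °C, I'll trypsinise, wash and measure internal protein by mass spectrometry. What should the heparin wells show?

My competitor has several sites per molecule, and there isn't much of it. An overloaded decoy can pull its targets into clumps, and being bound needn't stop them entering.

The chains come to 8/12, or 0.67 µM, so I have nine proteins per chain. Capacity is roughly 55 charges divided by 18, or three. If I promise a fall and get a rise, I might wrongly dismiss surface heparan sulfate.

So I'll write that heparin may raise uptake severalfold here, probably through endocytosis of aggregates. I can't guarantee it, because low doses can also inhibit and labs differ. I'll run 0, 3, 8, 24, 72 and 100 µg/mL, expecting competition at the last two, and look for particles by light scattering. Any dose that enhances gets repeated at 4 °C with its own cold control, where it should inhibit, and with a 20-sugar fragment, which should give no boost.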